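When an outcome takes several steps, evidence of the first tends to overpromise the last. Today's reading gave me two examples. Malaria cysts in a mosquito's gut show that infection has taken hold, but at high temperatures many such infections never deliver parasites to the salivary glands. Anyone estimating infectiousness has to open the glands as well.

In mice lacking Wnt secretion from their vessel lining, residual staining for a liver enzyme suggests that carbon tetrachloride, which it activates, will cause damage. Yet one dose can do no detectable harm, perhaps because activation is too weak. A repair experiment then has nothing to repair. The biology differs, but the unsafe inference is the same.

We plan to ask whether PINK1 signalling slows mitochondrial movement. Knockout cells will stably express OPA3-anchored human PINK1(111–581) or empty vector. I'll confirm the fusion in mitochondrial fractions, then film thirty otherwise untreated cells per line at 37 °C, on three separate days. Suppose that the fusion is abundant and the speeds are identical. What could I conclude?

I would have documented arrival and assumed the rest. The band is my gut cyst, and phosphorylation is the gland I haven't opened. As with the uninjured mice, the event whose consequences interest me might never have happened, and I'd wrongly dismiss an effect on movement.

Anchored PINK1 can be abundant with no detectable ubiquitin or Parkin phosphorylation, and depolarizing needn't help. Bypassing the TOM import complex is the probable reason. Activity follows TOM delivery and an intact helix from Ile111 better than it follows quantity. Since other labs' results are mixed, I'll blot my line for phospho-Ser65 ubiquitin beside wild type and inactive D384A, after three hours of vehicle or 10 µM CCCP. If it is blank under filming conditions, the films can't answer our question. I'd then use HSP60-targeted 111–581 against its D384A counterpart, depolarizing both equally and confirming phosphorylation first.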